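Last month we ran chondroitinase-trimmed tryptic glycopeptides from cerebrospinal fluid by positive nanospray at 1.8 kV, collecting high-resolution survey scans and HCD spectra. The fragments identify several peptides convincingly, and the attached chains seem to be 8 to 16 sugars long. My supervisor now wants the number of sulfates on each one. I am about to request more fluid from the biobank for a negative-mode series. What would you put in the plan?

Start with the survey scans you already have. You might expect positive ionization to strip sulfates, but gentle spraying appears to remove few. The heavy losses come later, in HCD, so fragments undercount.

From each neutral monoisotopic precursor mass, subtract the peptide, other modifications, adducts, 993.2809 for the hexasaccharide, and 379.1115 per additional disaccharide. Divide by 79.9568 to get the count, accepting whole-number compositions within 10 ppm.

Only one setup supports this, so check whether precursors one sulfate apart elute separately. Exact coelution suggests source loss, making your counts minimums.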